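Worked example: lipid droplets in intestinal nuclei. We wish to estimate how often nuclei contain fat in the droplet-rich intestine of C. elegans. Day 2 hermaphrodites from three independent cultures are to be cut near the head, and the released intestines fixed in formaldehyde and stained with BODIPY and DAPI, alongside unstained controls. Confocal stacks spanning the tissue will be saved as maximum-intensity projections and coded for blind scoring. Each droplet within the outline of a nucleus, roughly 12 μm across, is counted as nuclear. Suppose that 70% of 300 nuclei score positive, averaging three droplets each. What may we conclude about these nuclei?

The obvious reading is that 210 of the 300 nuclei contain fat, making nuclear droplets common in the adult intestine.

However, we must ask whether a droplet within the outline is within the nucleus. It might sit in a cytoplasmic pocket of the envelope. More seriously, it need not touch the nucleus at all. A maximum-intensity projection discards depth, so every droplet above or below a nucleus appears inside it.

Could that produce so many positives? A nucleus 12 μm across covers about 110 μm². Just 5 μm of cytoplasm in total above and below it adds roughly 550 μm³ to the scored column. One droplet per 200 μm³, which is sparse for this tissue, would place nearly three in each outline. Overlap alone could therefore supply the entire count. Blinding, independent cultures and unstained controls cannot expose the error, because these are real droplets assigned to the wrong place.

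We should keep the full stacks and score individual slices and orthogonal views, requiring each droplet to be surrounded by the nucleus in all three dimensions. An envelope marker, such as lamin or tagged emerin, would then help separate nucleoplasmic droplets from those in pockets.

As it stands, we may conclude only that 70% of nuclei overlap droplets in projection. The fraction that actually contains fat could be far lower, even zero.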